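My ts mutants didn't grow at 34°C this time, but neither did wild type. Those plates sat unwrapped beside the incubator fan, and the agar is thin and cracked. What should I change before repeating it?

Use fresh, thicker plates and protect them from the fan. Yours almost certainly dried out, and since wild type should grow well at 34°C, this run tells you nothing about the mutants.

- Pour about 25 to 30 ml per 90 mm plate, and let the surface dry just enough to absorb the spots.
- Incubate the plates inverted in a loosely closed bag or lidded box, away from the airflow. A damp paper towel in the box helps on longer incubations.
- Put a thermometer in a flask of water on the same shelf beforehand, because a degree or two matters for ts mutants.
- Start from fresh cells grown at the permissive temperature, usually 23 to 25°C, rather than rescuing anything from the dried plates.
- Spot the same dilutions onto plates from one batch at 25°C and 34°C, with wild type on each. Add 37°C if you are unsure that 34°C is fully restrictive.

Wild type should be well grown within two days. If it grows at 25°C but fails on moist plates at 34°C, check for temperature spikes, try another incubator and confirm that it is the right strain. If it fails at both, remake the medium and check that it supplies everything your strains require.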